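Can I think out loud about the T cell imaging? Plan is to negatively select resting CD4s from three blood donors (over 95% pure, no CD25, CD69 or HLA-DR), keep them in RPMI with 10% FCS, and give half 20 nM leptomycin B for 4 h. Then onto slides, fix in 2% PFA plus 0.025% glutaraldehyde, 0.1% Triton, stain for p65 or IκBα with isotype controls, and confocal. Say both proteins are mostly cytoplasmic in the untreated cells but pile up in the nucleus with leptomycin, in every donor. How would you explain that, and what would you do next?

Leptomycin blocks CRM1-dependent export, so proteins that accumulate must have been entering the nucleus during those four hours. Could serum be driving that entry? FCS alone is a poor stimulus for resting T cells, and your untreated cells share the medium yet keep p65 cytoplasmic. Real activation would also tend to degrade IκBα first, so serum is an unlikely explanation.

Next I'd run a leptomycin time course, confirm the shift by blotting nuclear and cytoplasmic fractions, and co-immunoprecipitate nuclear p65 with IκBα to see whether it remains bound and inhibited. My reading is that both proteins shuttle continuously in resting CD4 cells, and look cytoplasmic because export normally outpaces import.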